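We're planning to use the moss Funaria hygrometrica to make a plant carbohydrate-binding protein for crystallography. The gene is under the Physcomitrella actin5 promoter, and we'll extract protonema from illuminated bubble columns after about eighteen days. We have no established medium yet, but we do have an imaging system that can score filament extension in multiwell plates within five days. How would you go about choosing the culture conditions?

Your quickest measurement differs from your goal in two ways: it records form, and it records it early. A screen like that rewards anything that produces the right appearance, whatever the treatment later does to protein content.

Filament extension could well favour both sugars and auxins, since both induce fast-growing caulonema in Funaria's relative Physcomitrella. In that moss, however, auxin increases actin5-driven product, while 1% glucose or sucrose can take away most of it over two to three weeks in the light. Glucose gives no offsetting biomass either. With the cause unexplained, I can only suspect that Funaria does likewise, but your imaging winner might be your worst producer.

Begin with sugar-free Knop medium containing microelements and 1 g/L MES at pH 5.5, and inoculate at roughly 100 mg dry weight per litre. Test auxin in its own right by comparing untreated cultures with cultures given 10 µM 1-naphthaleneacetic acid, using at least three of each. These are Physcomitrella settings, so treat them as starting values. If you want to know whether sugar is harmful in Funaria, add a 1% set and run it beside the sugar-free controls for all eighteen days. Assay the protein at intervals, multiply content per gram by fresh weight, and select both medium and harvest day on that total.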